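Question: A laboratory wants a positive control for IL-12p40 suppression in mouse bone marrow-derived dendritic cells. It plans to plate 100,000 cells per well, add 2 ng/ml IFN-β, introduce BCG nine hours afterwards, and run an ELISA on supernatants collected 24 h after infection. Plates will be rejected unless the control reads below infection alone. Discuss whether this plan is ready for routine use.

Model answer: The control relies on a modulator being inhibitory even though it is delivered many hours ahead of the stimulus. The sign of such an effect can depend on the delay, since early exposure may prepare cells to respond more vigorously. If nine hours with IFN-β does this to dendritic cells, the control will exceed BCG alone, and good plates will be thrown away.

There are grounds for suspicion. In mouse macrophages infected with M. tuberculosis, IFN-β reduces IL-12p40 and TNF-α when added around infection, but increases them when added 8–12 h earlier. IL-10 goes up either way, so it cannot vouch for suppression. Nor can receptor knockouts, which need not show the opposite of adding cytokine.

Because the cells and bacterium differ here, the plan needs a pilot. The laboratory should compare leads of 12, 9, 4, 2 and 0 h, with uniform washing and a shared infection and harvest. It should then adopt a schedule whose treated-to-untreated ratio stays below one across independent experiments, with simultaneous addition the likeliest candidate.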